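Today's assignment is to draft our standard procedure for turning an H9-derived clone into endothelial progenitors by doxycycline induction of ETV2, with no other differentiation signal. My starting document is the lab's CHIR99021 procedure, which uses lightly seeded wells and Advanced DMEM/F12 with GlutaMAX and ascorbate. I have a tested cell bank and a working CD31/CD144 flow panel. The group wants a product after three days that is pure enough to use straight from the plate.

The natural shortcut is to keep the old procedure and swap CHIR99021 for doxycycline, but its medium would probably leave most cells short of becoming CD31+CD144+. Although sold as a basal medium, Advanced DMEM/F12 includes insulin, which reduces purity during ETV2-only induction and probably accounts for part of the problem.

My draft will specify plain DMEM/F12 by catalog number and forbid substitution. It will also exclude ITS, standard B-27, serum and growth factors during induction. Light seeding has to go too, because the population shrinks in this medium.

The operator will plate 100,000–300,000 single cells/cm² on Matrigel in mTeSR with 10 µM Y-27632 and confirm near confluence 24 hours later. After a rinse, the wells get plain DMEM/F12 with 1 µg/mL doxycycline, freshly replaced on each of the next two days. Accutase harvest follows at 72 hours.

I will list over 95% purity and no net growth as provisional expectations. Experience across lines is limited, so final limits must wait for three independent runs at 1, 2 and 3 million cells per six-well well.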